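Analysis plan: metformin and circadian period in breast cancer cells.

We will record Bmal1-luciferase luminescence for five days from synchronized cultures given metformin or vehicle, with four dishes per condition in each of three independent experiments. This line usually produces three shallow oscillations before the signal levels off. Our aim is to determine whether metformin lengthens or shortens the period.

Shallow cycles can change shape, so different estimators may yield significant effects in opposite directions from identical traces. Each detrended trace will therefore receive five period estimates over one window: a damped cosine fit and mean intervals between peaks, troughs, rising mean-crossings and falling mean-crossings. Each estimator will have its own Bonferroni-corrected permutation test, shuffled within experiments. We will publish all five differences, unaveraged. Agreement in sign will support a direction, and an isolated effect will be tentative. If significant effects conflict, we will state that no consistent period change could be established.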